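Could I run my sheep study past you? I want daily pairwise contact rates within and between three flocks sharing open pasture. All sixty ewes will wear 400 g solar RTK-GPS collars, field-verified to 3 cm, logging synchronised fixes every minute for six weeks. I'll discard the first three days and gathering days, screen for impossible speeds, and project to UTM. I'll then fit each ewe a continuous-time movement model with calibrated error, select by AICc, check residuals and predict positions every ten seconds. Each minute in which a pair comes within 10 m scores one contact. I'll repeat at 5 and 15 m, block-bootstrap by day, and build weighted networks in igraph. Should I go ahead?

The main question is whether the tracks resolve movement finely enough for a 10 m threshold. With each collar accurate to 3 cm, error in a pair's separation is roughly 4 cm, which could change only the most borderline scores. Synchronised fixes prevent false contacts caused by comparing different moments. Loss of RTK correction would degrade accuracy, but open pasture favours good reception, and the speed screen should catch large jumps.

Interpolation deserves more thought, because predicted paths are smoother than real ones and cannot recover unobserved detours. A grazing ewe moves roughly a few metres per minute, so her likely departure from the predicted path is small relative to the threshold. Walking ewes cover tens of metres, but usually along fairly direct routes, where interpolation helps catch passes between fixes. Some brief encounters may still be misclassified, particularly between flocks and at 5 m. However, scoring each minute only once prevents the extra positions from multiplying contacts, and the three thresholds will show whether the network depends on marginal approaches.

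Fitting ewes separately ignores their tendency to move together. That would matter across long gaps, but precise fixes every minute already preserve the shared movement. Solar charging reduces the risk of such gaps, and a 400 g collar is roughly 0.5 to 1% of body weight, so lasting behavioural effects are unlikely. Dropping the first three days and gathering days removes the main artificial disturbances. Ewes resting together or sharing water will accumulate many contacts, but that is real proximity under the stated definition.

None of these risks seems likely to distort the daily rates or the comparison within and between flocks materially. With fairly high confidence, the study should go ahead as planned.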